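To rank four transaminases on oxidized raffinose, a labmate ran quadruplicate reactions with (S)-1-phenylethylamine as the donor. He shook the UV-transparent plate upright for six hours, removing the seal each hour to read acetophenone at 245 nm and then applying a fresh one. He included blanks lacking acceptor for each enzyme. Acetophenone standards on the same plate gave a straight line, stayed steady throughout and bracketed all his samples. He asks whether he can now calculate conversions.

Go ahead and calculate conversions from the readings as they stand. Upright shaking and fresh seals are suitable for this assay.

Different handling is needed when the donor is 2-(4-nitrophenyl)ethan-1-amine. Its deaminated form reacts with leftover donor to give a red precipitate, and the resulting opaque suspension is only semi-quantitative. Such plates are shaken upside down so that the solid forms a transparent layer on clear adhesive film, then read upright through that same film every time.

His donor, however, is 1-phenylethylamine, which gives acetophenone. That compound stays dissolved at assay concentrations, so there is no solid to collect and no deposit to lose with a seal. Acetophenone can evaporate, but his steady standards show that this was not appreciable.

He should subtract the matching blank and calculate product as (corrected absorbance − intercept) / slope from his acetophenone line. Percent conversion is 100 × product / initial acceptor concentration, and he should state whether that counts all raffinose or only the oxidized portion. The ranking should consider every time point, since an early leader may stall.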